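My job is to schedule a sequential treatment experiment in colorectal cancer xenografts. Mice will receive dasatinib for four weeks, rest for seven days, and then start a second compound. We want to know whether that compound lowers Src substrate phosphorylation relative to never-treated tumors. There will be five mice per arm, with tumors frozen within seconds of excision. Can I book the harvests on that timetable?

Ischemia is the usual worry with phosphotyrosine, but freezing within seconds takes care of it.

I'm less sure of the rest period, which assumes that a tissue resets once a long-administered drug is cleared. Recovery can trail elimination, and when it does, the next treatment inherits the first one's effects. Any suppression left by dasatinib would be credited to our second compound, making it look active even if it does nothing.

In triple-negative breast xenografts, weeks of dasatinib can depress phosphorylation of Src kinases, their substrates and other targets for another one to three weeks. With the cause unknown, I can only suspect the same in colorectal tumors.

Before booking, I'll profile any banked post-treatment tumors. Failing that, I'll collect four or five dasatinib tumors and matched vehicles at the last dose and at one, two and three weeks. Recovery should show as phosphosites returning to vehicle levels; I won't accept regrowth or RNA profiles instead. I'll set the rest period from those measurements, and add a dasatinib-then-vehicle arm as the second compound's comparator.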